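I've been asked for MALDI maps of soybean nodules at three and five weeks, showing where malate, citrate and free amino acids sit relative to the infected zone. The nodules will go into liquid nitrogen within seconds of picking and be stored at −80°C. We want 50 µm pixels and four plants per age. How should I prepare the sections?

The obvious fear is metabolism after picking, but freezing within seconds deals with that.

I also need to ask whether my targets will still be present and detectable after processing. Molecules can go missing when a method depends on their enduring washes and then meeting an enzyme. That is probably why nodule N-glycan imaging can fail on fresh-frozen sections. Labs disagree on this, so for glycans I'd check a pilot, defaulting to formalin and paraffin and drying straight from acidic retrieval to suit PNGase H+.

But these targets are small, free metabolites. They need no enzyme and no washing, and the baths used in paraffin embedding would extract them. The fixation rule for glycans doesn't apply. I'll cut ordinary fresh-frozen sections, thaw-mount them on conductive slides with both ages together, dry them under vacuum, apply matrix and image.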